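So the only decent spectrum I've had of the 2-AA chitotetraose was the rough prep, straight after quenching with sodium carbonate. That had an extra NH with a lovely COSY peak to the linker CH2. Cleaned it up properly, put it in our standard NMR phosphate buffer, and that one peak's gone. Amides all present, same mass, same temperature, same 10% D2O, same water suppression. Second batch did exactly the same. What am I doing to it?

You're most likely just speeding up exchange of the arylamine NH, and the compound is fine. The carbonate left your rough prep alkaline, where that proton exchanges slowly. Unlike the amides, it undergoes acid-catalyzed exchange readily even near neutrality, and phosphate can help by shuttling protons. Cleanup probably lowered the pH and added a catalyst in one go.

For the quickest test, take the current sample to about pH 9 to 9.5 with small additions of dilute sodium carbonate, and rerun at the same temperature. If any rough prep survives, measure its pH and match that. The return of the COSY peak to the linker CH2 would settle it.

If it stays missing or broad, suspect the phosphate, or ammonium salts carried over from purification. Desalt on C18 or graphitized carbon, lyophilize, and redissolve in 90% H2O/10% D2O with just enough carbonate to reach that pH. Cooling to 5 °C should sharpen it further. Adding phosphate back to a portion at the same pH will tell you whether the buffer itself matters. Should water still fail, try the sodium salt in dry DMSO-d6.

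Cap the tube and recheck the pH before long runs, since absorbed CO2 pulls it down. The linker acetamide can remain usable above pH 9, especially in the cold, though the other amides may behave differently. Take 1Ds in small steps from 8.5 to about 10 and work where the weaker of the two linker NH signals is best. Before applying any restraints to the conformation near neutral pH, check that the HSQC shifts match those in your standard buffer.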